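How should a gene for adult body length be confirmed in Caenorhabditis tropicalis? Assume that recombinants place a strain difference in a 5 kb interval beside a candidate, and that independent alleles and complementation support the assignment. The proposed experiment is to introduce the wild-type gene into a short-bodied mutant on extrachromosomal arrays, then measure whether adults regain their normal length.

Begin with what each measurement detects. Mapping finds sequence that differs between strains. Rescue requires everything needed for adequate function, including sequence the strains share. Rescuing DNA can therefore extend well outside the interval. In C. elegans, exp-1 social behavior is rescued by two fosmids covering 70 kb, though not effectively by either one. In C. tropicalis, this is a possibility to test if an ordinary compact construct fails.

The test needs two spans: one fosmid holding the untagged gene and interval, and a wider overlapping pair. But adding a clone changes quantity too. Injected gene dose is proportional to the sum of c/L over clones carrying the intact gene, where c is mass concentration and L is total clone length. Hold that sum constant, equalize total DNA with filler, and keep the marker fixed. Since arrays vary, measure at least three independent lines per mixture.

It follows that rescue by one clone makes the wider span unnecessary. Rescue only by the pair implicates its extra sequence, which may include other genes, so check that disrupting the candidate abolishes it. If both fail, rescue has settled nothing, and you should judge the candidate on its alleles and complementation.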